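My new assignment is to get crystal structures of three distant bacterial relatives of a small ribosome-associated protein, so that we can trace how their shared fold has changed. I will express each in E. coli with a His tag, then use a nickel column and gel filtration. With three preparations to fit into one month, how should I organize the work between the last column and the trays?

The natural move is to refrigerate each main peak until all three are ready. But one bacterial protein is reported to crystallize only from its initially minor dimer peak. Storage at 4 °C apparently enlarges that peak while eroding crystallization, so waiting could backfire too. My homologues may differ, which means testing every peak. I would trust aged dimer only if a small sample, newly separated, crystallized as well as fresh dimer. I will stagger the preparations, collect the peaks separately, and concentrate and screen each on the day it elutes.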